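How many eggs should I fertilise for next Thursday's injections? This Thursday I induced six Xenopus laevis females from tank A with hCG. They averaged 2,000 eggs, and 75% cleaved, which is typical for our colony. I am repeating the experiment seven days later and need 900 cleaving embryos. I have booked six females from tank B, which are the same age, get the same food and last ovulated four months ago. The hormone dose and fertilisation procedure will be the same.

Plan on about 1,200 eggs, plus whatever reserve you normally allow.

A seven-day gap does call for an adjustment when the same females are induced on both dates. Those animals usually lay about as many eggs again, but a smaller share may cleave. The cautious allowance is then about two-thirds of the first week's cleavage proportion, although that drop is less certain than the maintained egg number.

Your second session uses tank B, and those females have rested for four months. The week separates your two experiments, but none of your frogs will ovulate twice in it. Your ordinary figures for rested animals are therefore the right ones.

1. Take 0.75 as the expected cleavage proportion, since it is typical of your colony and the procedure is unchanged.
2. Divide the embryos wanted by that proportion. This gives 900 / 0.75 = 1,200 eggs.
3. Check the supply. Six females at roughly 2,000 eggs each should provide around 12,000, so you have plenty even if some lay poorly.
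4. Take about 200 eggs from each female and fertilise them in separately labelled dishes. Clutches differ greatly even among rested frogs, and keeping them apart lets you see which are good.
5. Score cleavage as soon as the first divisions are clear. If the total looks likely to fall below 900, fertilise more fresh eggs from the females whose dishes are doing best.
6. Record each animal's egg count, cleavage proportion and induction date, and return her to your normal rest schedule.

Remember that 1,200 eggs gives 900 embryos on average, so keep some sperm and a few dishes ready for topping up. That is routine for any fertilisation day. Applying the re-induction allowance would have you setting up about 1,850 eggs, and nothing in these animals' history calls for that extra work.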